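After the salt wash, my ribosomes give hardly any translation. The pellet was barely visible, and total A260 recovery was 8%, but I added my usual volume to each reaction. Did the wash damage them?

There's no evidence of damage yet. If you resuspended in your usual volume, 8% recovery means each reaction got roughly a twelfth of the usual ribosomes, which could explain the whole result.

Work out the concentration from A260, taking 1 unit as about 23 pmol of 70S. Then compare washed and unwashed ribosomes at the same final concentration, ideally 1 to 2 µM, using a centrifugal concentrator if needed. If material is short, dilute the unwashed ones to match. Similar activity means you only have a recovery problem.

Most likely the ribosomes didn't finish pelleting, especially through a sucrose cushion, so check the A260 of any saved supernatant and cushion. Respin for longer, typically overnight at about 100,000 g and 4 °C for a large cushion. The pellet is also glassy and easy to pour off or leave behind. Mark its expected position, and let it dissolve in a little cold buffer for an hour or more with gentle rocking.

If they're still weak at matched concentration, exchange them into storage buffer to remove leftover salt, and check that the wash had about 10 mM magnesium, since high salt with too little splits subunits and strips proteins. If the rRNA is degraded on a gel, make a fresh batch, and keep every fraction until you've found the ribosomes.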